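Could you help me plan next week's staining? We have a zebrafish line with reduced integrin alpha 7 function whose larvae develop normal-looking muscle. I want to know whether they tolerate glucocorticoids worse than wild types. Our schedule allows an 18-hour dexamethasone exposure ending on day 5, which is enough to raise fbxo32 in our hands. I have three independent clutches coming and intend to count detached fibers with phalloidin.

Build in a period of warm swimming immediately before fixation. Without it, both lines may score near zero, since inactive larvae probably put too little load on their attachments to break them.

1. Split each genotype into steroid and vehicle groups, with and without heating. Allow at least 20 larvae per group across your three clutches.
2. Pilot one hour at 39 °C with unanesthetized fish, leaving controls at 28.5 °C. This is a provisional setting. You want slight tearing in dosed wild types and almost none with vehicle.
3. Your exposure is short, so heat alone may be insufficient. If so, verify fbxo32 and trim63a induction in unheated siblings. Then give 5 mM chloroquine for the last hour of treatment, wash out the drugs, and heat for 45 minutes. Apply chloroquine to all compared groups, and avoid conclusions about autophagy.
4. Confirm that the mutants swim as actively as wild types.
5. Log deaths, and only then anesthetize, fix, stain, and count blind.

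Describe any difference as susceptibility to detachment under heat challenge.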